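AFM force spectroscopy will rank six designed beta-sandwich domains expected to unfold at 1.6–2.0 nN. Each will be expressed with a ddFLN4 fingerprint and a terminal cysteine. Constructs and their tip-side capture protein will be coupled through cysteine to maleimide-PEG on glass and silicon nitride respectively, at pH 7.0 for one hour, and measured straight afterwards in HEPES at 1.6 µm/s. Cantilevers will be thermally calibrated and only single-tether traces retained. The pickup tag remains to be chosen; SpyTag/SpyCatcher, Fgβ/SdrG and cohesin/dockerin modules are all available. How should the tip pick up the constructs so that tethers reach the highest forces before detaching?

A tether fails at its weakest link, so every connection between glass and cantilever must outlast a domain unfolding at up to 2.0 nN. Cohesin/dockerin complexes generally part at several hundred piconewtons or less, and even the strongest fall well short. SpyTag/SpyCatcher is covalent, but each pickup permanently consumes a capture molecule and ends with something else breaking, which soon exhausts the tip.

Fgβ/SdrG is reversible and can withstand slightly more than 2 nN at this pulling speed. That strength depends on geometry, with both partners loaded through their C-termini. It is available here if Fgβ sits at the construct's free N-terminus and both anchoring cysteines are C-terminal. The ddFLN4 fingerprint imposes no limit, because it unfolds at low force and leaves a continuous chain.

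The anchors remain, and they carry the same load as the handle. One hour at pH 7.0 followed by immediate measurement leaves most thiol-maleimide adducts as closed succinimide rings. That form can undergo elimination of the thiol and is more vulnerable under tension than the hydrolysed, ring-opened form. Stretching may itself open some rings, so some tethers should survive, but others could break early at either surface. Such breaks would resemble handle detachment, strip SdrG from the tip, and preferentially remove the highest unfolding events, compressing the ranking. Thermal calibration and single-tether selection would not prevent this.

The constructs should be picked up through N-terminal Fgβ by C-terminally anchored SdrG, with one added precaution. After coupling, both tip and glass should be held in mildly alkaline buffer, around pH 8.5 for several hours, to promote ring opening before returning to HEPES. This must follow conjugation, since maleimide hydrolysed beforehand no longer couples. Confidence in the choice of handle is high. The gain from ring opening is less certain, but the step is cheap, and the expected unfolding forces leave very little margin for a weak anchor.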